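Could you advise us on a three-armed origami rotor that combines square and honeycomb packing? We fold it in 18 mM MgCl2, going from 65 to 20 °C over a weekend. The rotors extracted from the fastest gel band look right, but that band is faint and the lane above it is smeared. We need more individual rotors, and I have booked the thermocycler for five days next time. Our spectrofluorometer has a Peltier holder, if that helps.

Five days could make things worse, because finished rotors probably associate while warm. Folding itself may need only 1–4 hours, so find where it happens. Set both monochromators to 350 nm, denature your mixture at 67 °C, and follow scattering while dropping one degree every half hour. Keep only temperatures giving large rises, allowing 10–30 minutes where the signal levels quickly and about an hour otherwise. Run these after 15 minutes at 67 °C, then chill promptly to 4 °C. Designs vary, so verify the outcome by gel and microscopy.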